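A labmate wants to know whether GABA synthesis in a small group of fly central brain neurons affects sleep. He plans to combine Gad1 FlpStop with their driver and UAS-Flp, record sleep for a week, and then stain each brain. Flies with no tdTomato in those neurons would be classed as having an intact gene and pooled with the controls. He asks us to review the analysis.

The pooling is unsafe, because a dark cell is not known to have an intact gene. This allele stays completely dark in adult Mi1 neurons supplied with GAL4 and Flp, while labelling many other neurons. Whether inversion fails there or the reporter is silenced remains unresolved. His neurons could also stay dark, and if their cassettes had inverted, he would be putting mutants among his controls.

Before recording sleep, he should combine the allele, driver, UAS-Flp and an independent UAS-GFP, then count red among green cells in several brains. If most are red and no-Flp flies are dark, he can proceed, using the no-Flp flies as controls.

If few or none are red, he should cross the allele to nSyb-GAL4 with UAS-Flp and stain 5–7 days after eclosion, checking the cassette by PCR if that too is dark. He should also try his driver with an allele known to label these neurons. When both controls label, the problem is confined to his pairing. He should then keep the stock and establish inversion or Gad1 loss directly before drawing conclusions about sleep.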